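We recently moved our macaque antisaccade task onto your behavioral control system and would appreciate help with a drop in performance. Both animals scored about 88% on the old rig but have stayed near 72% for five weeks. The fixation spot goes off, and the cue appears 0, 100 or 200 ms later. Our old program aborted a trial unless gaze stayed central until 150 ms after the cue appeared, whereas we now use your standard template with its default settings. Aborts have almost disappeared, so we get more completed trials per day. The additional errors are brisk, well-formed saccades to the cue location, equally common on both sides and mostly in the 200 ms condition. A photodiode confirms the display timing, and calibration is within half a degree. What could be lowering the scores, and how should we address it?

Most likely, the new program is scoring trials that your old one discarded. A 200 ms gap encourages express saccades, which in macaques go to the cue at roughly 70 to 120 ms, before the antisaccade rule can take over. Your old rule made those aborts, whereas the template appears to accept them as responses. That would explain both the missing aborts and the extra errors.

To check, rescore a few recent sessions, treating every trial where gaze left the fixation window before 150 ms after cue onset as an abort. About 18% of trials being early errors would explain the whole drop, so compare that with your old abort rate. The result tells you which fix you need.

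1. If scores return to about 88% with a similar abort rate, the animals have not got worse. To restore the old task, require central fixation through the gap and until 150 ms after cue onset. Time this from the cue's actual appearance, rather than fixation offset, so it holds for all three gaps.

2. If early responses are more common than the old aborts, or scores only partly recover, the animals have probably learned that they need not wait. Reintroduce the hold in steps of about 25 ms over several sessions, so a sudden loss of reward does not stop them working. Use fewer 200 ms gaps temporarily if they struggle.

3. If excess errors persist well beyond 150 ms, compare the other defaults with your old code, especially the error timeout, reward size and window sizes. Make sure that a glance at the cue followed by a correction cannot earn a reward. Match cue luminance too, since brighter cues are harder to resist.

I would restore the hold if you need continuity with earlier data. If your interest is inhibitory failure itself, keep the new rule, because those fast errors show the reflexive capture that the 88% left out. Overall accuracy mixes capture, rule lapses and response timing, so pool each animal's sessions and plot accuracy against time from cue to saccade in 20 to 40 ms bins. Expect chance for the earliest guesses, a dip near 100 ms, then a rise to a plateau. This pattern may not hold in every task, so check where each curve levels off before counting later errors as lapses. In either case, save eye traces from aborted trials and report aborts and errors separately for each gap.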